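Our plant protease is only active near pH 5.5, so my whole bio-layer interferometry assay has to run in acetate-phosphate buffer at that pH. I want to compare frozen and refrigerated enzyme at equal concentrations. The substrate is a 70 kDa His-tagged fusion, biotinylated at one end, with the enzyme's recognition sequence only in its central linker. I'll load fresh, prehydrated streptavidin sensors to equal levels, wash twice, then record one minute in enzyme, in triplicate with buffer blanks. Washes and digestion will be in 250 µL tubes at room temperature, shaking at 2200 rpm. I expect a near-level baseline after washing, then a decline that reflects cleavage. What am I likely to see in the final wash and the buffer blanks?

You're hoping that a falling signal means cleavage, so let's see whether anything could make it fall with no enzyme there. The first suspect is the pH. At 5.5, histidines become protonated, and a His-tagged protein would tend to leak off a nickel sensor. But yours is held by biotin on streptavidin, which stays extremely tight at that pH. The His tag isn't bearing the load, and biotin dissociation over a few minutes should be negligible.

Could the shaking strip it off? Mixing at 2200 rpm speeds exchange at the tip, but supplies nowhere near the force needed to break that attachment. It will help remove loosely adsorbed protein, so I'd expect any early drop to appear mainly in the first wash and settle by the second.

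Then there's the sensor itself. Prehydration deals with most of the swelling drift, and because the whole assay uses one buffer at room temperature, there's no pH or temperature jump on entering the blank. Evaporation from 250 µL is trivial over a minute. Fresh sensors also mean no protease carried over from an earlier run.

What about the substrate coming apart unaided? Peptide bonds don't hydrolyse appreciably in minutes at pH 5.5. If the fusion were slowly shedding material for some other reason, equally loaded blanks would show the same slope, and you could subtract it. Cleavage at the central linker, by contrast, should release the outer portion and give an extra decline only when enzyme is present.

So I'd expect a near-level final wash and near-level buffer blanks, with perhaps slight drift and a small step when you change tubes. Run it as planned, and compare frozen and refrigerated enzyme by their blank-subtracted initial slopes.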